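Skimming, I'd have concluded that if knockout marrow makes extra bone-resorbing cells in a dish, the missing genes must act within those cells. But deleting the same genes after isolation can have no detectable effect. The mutant mouse possibly primes its marrow before harvest. My general note is that fresh medium doesn't give cells a fresh biography.

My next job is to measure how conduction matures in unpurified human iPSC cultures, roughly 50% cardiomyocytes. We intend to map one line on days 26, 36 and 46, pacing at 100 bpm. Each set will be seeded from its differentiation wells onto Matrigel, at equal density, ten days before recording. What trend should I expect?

Again the handling in the final dish is equal, while what precedes it differs and may carry over. The original well is my mouse, and replating is my harvest, falling on days 16, 26 and 36. Marrow can't give me the direction, but these cardiac cultures are known to become much worse at rebuilding a connected sheet at around day 20, by an unknown mechanism. I expect smooth waves in the youngest set and slow, fragmented ones in the others, which I could misread as conduction declining with maturity.

I need to uncouple age at dissociation from age at mapping. I'll replate all three sets on day 15, since days 12-18 are suitable, and let them grow old on the final substrate. Even the earliest recording then gets the required 10 days of recovery. I'll keep undissociated controls for each age.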